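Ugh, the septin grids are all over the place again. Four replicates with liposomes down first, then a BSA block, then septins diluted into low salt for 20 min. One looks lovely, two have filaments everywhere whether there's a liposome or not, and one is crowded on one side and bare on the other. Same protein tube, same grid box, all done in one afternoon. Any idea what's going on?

My best bet is uneven wetting of the carbon, so that the liposomes and BSA coat some areas well and leave others free to grab septins. The lopsided grid particularly suggests poor wetting or partial drying. Check whether the good one was first after glow discharge, or spent the least time waiting between drops.

- The surfaces may have differed. Glow discharge all the grids together, carbon side up (around 15 mA for 30 seconds is a reasonable start), and use them within 20 minutes. Reject any on which the first drop beads up.
- The grids may have partly dried, which ruptures liposomes and deposits protein everywhere. Float them on 30 to 50 µl drops in a humid chamber, move them one at a time, and leave a wet film until the final stain blot.
- The septins may have assembled before reaching the grid. They polymerize quickly in low salt, so a shared dilution gives later grids more preformed filaments. Spin the high salt stock cold for 10 minutes at top speed, then dilute and mix separately just before each grid.
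- The block may be marginal. Try fresh, filtered, fatty acid free BSA at 1 mg/ml for 10 minutes, and halve the septin concentration if the background stays high.

To tell these apart, first look at your existing grids at low magnification. Tide marks and collapsed liposomes suggest drying, while more bundles on later grids suggest an aging dilution. Next time, run three complete grids alongside two with BSA and septins but no liposomes, and note the order. If both controls are covered despite careful handling, the block or septin concentration needs changing.

If the carbon stays sticky, mix septins and liposomes in solution and then adsorb them for a minute, confirming binding by flotation. If you don't need curvature, a lipid monolayer is a good alternative because it leaves little bare carbon to compete.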